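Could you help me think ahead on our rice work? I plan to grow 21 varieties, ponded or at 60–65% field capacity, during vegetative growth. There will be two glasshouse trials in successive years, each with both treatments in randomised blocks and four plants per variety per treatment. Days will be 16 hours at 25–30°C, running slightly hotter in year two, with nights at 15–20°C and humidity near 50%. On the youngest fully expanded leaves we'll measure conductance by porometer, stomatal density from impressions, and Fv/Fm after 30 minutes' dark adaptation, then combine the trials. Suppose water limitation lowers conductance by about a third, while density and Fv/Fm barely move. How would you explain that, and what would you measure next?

Your three measurements respond on different timescales. Stomatal aperture changes within minutes, density is set as the leaf develops, and dark-adapted Fv/Fm usually falls only with lasting photoinhibition. Thirty minutes of darkness relaxes most protective quenching, so a leaf can be adjusting considerably in the light and still read near 0.8.

The measurements can disturb one another. Impression varnish blocks pores and its solvent injures tissue, dark clips close stomata, and prolonged porometer clamping changes local humidity. But both treatments get the same handling, so these are unlikely to produce a one-third difference. Taking conductance first, fluorescence on an adjacent patch and impressions last avoids the problem. Rice wax and papillae can obscure pores in a replica, which matters much more for measuring aperture than for counting stomata.

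Density could also look fixed if the sampled leaf formed before the soil dried. Rice produces a leaf roughly weekly, so this matters after a short treatment but little after several weeks. Finally, removing ponded water aerates the soil and changes nitrogen, phosphorus and iron availability. That could contribute, but a deficiency large enough to explain the whole decline would probably show as paler leaves, and rice readily closes its stomata at this soil moisture.

I would read your result as partial stomatal closure under moderate water limitation, probably through hydraulic and abscisic acid signals, with little change in stomatal density and no lasting damage to photosystem II. Photosynthesis may still be lower, so I would next measure gas exchange, including assimilation, internal CO2 and intrinsic water-use efficiency, with CO2 response curves on contrasting varieties. Add light-adapted PSII efficiency and non-photochemical quenching, then leaf water potential, leaf area, biomass and water use to see which varieties save water at the least cost to growth.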